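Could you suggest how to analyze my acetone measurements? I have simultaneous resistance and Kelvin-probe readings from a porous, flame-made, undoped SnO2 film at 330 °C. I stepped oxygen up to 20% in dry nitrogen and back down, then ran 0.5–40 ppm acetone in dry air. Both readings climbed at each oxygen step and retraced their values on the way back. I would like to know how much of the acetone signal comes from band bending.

Use the ordinary oxygen calibration. It can fail on flame-made, undoped γ-WO3, where resistance and work function may be related non-monotonically, possibly through molecular oxygen adsorption. Your film is SnO2, which shows classical band bending, and your reversible increases agree with that.

Fit ln R against φ for the oxygen steps, checking linearity as usual. The slope is 1/(m_ref·kT), with kT = 52 meV. For each acetone dose, calculate band bending as qΔVs = m_ref·kT·ln(R/R_air). With the bulk unchanged, the remainder, Δφ − qΔVs, is the electron affinity change.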